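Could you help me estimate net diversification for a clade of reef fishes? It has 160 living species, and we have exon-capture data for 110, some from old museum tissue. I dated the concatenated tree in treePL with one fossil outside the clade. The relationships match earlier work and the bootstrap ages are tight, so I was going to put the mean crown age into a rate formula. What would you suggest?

Ignoring extinction, the rate is ln(160/2) / crown age, so an age one-third younger raises it by half. Sequence processing alone can cause a shift that large by changing your clade's depth relative to the fossil node. Matching relationships do not test this, and your bootstraps all share one pipeline. The evidence is too sparse to predict what your fishes will do, so I would proceed as follows.

1. Keep your current alignment and make another from the same exons and specimens. At least one should be codon-aware.
2. From each, make three datasets requiring roughly 15%, 50% and 80% gene recovery per specimen. Retain the fishes that define the crown and calibrated splits.
3. Leave the calibration alone while you recompute branch lengths, cross-validate smoothing and date bootstraps for all six.
4. Trace non-overlapping intervals by checking outgroup alignments and long museum-sample branches, then altering single steps on a common set of taxa.
5. Test alternative calibration ages and clock models on the soundest, youngest and oldest datasets.
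6. Convert every defensible age and interval to rates. Headline their span as a sensitivity range, which carries no 95% guarantee, and keep only conclusions that hold across it.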